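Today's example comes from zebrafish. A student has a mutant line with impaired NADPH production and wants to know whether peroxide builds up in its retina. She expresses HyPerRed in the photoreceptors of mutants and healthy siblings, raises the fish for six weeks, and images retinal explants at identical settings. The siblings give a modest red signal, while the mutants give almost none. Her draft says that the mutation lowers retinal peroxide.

Images like these arise from two things together: how much peroxide is present, and how much working sensor remains to report it. Weeks of disrupted redox metabolism may extinguish a protein sensor, beyond the fading that comes with age. A badly stressed retina could therefore be the darkest one. Using siblings and identical settings cannot correct a loss that depends on genotype.

What should she do? She should image several ages in both genotypes, with sensorless fish to define background. At each age, she should add peroxide to explants and confirm that the signal rises. She can compare only those ages at which both groups are visible and responsive. Dark retinas are reported as unmeasurable, with counts per genotype. At six weeks, she should stain fixed retinas for 4-hydroxynonenal, which reveals lipid damage without relying on the sensor.

Now, the evidence for this loss is thin, it comes from flies, and its cause is unproven. Darkness therefore doesn't demonstrate stress either. The peroxide challenge will tell her when she can trust the sensor in her fish.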